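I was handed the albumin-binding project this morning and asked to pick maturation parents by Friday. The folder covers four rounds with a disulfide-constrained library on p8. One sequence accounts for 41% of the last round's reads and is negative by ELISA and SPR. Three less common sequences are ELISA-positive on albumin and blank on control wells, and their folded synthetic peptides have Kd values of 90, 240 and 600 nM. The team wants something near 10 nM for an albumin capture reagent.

The main thing is to build on the confirmed binders, so I will lead with the 90 nM peptide and keep the 240 nM one as a second parent.

Does the abundant clone deserve a library too? It might if every hit were at tens of micromolar or worse. In that range, repeated selection with p8 avidity can enrich a real binder that neither ELISA nor SPR detects, and such a clone can turn out to be the best parent. If it had enriched early, I would carry it provisionally, probe it by competition and mutational selection, and diversify its untouched loops on p8.

But I already have three specific nanomolar binders, and the best is only about ninefold from our goal. The abundant clone may grow quickly or bind very weakly. Either way, it would take a great deal of work just to reach the point where the others begin. I will store it and proceed normally.

First, I will move the two parents to monovalent p3 and check that each gives an ELISA signal above twice background. At these affinities I expect they will, and removing avidity will help selection distinguish tighter variants.

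Second, I will softly randomize their binding loops with 70:10:10:10 nucleotide mixtures, which gives about 50% mutation per residue. The cysteines stay fixed to preserve the constraint.

Third, I will pan with decreasing albumin concentrations and longer washes, using an albumin-free blocker. A parallel selection without target will show me the background recovery.

Fourth, I will sequence early and late rounds and screen the enriched descendants by ELISA.

Finally, I will have several synthesized and folded, then measure them by SPR beside their parents. Similar ELISA signals can conceal very different affinities, so the Kd values will decide which peptide goes to the team.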